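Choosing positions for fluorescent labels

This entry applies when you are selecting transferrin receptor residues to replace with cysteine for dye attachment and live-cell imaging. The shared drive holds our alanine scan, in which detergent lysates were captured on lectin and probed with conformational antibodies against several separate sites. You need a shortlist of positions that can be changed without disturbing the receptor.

Confirm ELISA-passing positions on cells before ordering constructs, because extracted, captured protein can make a sensitive region look tolerant.

1. Run the panel on fixed, permeabilized cells by flow cytometry to sample membrane-associated receptor. Titrate first, since saturation hides losses.
2. Calculate 100 × (mutant − mock)/(wild type − mock), excluding mutants below about 40% expression, since scarcity mimics misfolding.
3. Flag mutants with every antibody below 50%, using one rule so the formats are comparable.
4. Shortlist positions retaining binding in both, since neither assay is definitive. Recheck the cysteine versions, which may behave differently.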